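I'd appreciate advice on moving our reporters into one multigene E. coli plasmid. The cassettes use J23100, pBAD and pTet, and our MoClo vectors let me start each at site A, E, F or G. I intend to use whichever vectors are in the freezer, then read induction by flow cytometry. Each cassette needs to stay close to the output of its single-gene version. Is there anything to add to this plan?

Add a spacer screen for every promoter. Your choice of vector sets the four-base scar just upstream, and different scars can give expression levels more than tenfold apart. J23100 and pBAD are sensitive. Although pTet barely changes among these sites, insulating it still helps in circuits.

1. Take each single-gene reporter's fluorescence as its target, and choose a scar for screening. The intended one is convenient.
2. Run inverse PCR with a pair of phosphorylated primers, each starting with 18 degenerate bases at the 5' end. Blunt-ligate to place 36 random bases between scar and promoter.
3. Assay about two 96-well plates of clones for each promoter by cytometry. Read pBAD and pTet induced and uninduced, with their regulators present.
4. Confirm the matching clones, sequence them, and transfer each spacer together with its promoter.

The screening matters, as spacers that only look neutral on paper can leave a circuit unreliable. Putting back the original scar may help, but DNA farther upstream can matter too. Build with the screened parts, then measure the complete plasmid against your targets.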